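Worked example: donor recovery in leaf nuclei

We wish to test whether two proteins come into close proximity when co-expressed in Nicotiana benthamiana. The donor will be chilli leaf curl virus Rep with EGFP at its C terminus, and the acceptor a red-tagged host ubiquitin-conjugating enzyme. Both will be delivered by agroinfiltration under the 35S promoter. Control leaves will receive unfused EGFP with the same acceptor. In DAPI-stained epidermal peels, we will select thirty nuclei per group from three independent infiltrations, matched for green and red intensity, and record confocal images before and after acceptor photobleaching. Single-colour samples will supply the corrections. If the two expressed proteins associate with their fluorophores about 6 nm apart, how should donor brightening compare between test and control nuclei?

EGFP and common red acceptors have Förster radii of roughly 5 nm. At 6 nm, transfer efficiency is therefore about 1/[1 + (6/5)^6], or 25%. Complete acceptor bleaching would brighten a fully paired donor population by about a third.

If the experiment wrongly came out negative despite clean controls, the likeliest unseen step would be the assumption that green intensity represents paired donor. Excess Rep, cleaved EGFP and partners with immature red chromophores all contribute unquenched fluorescence. Some dilution is likely, but reducing brightening to 2–3% would require only about one donor in ten to have a working acceptor. Nothing here suggests such poor pairing between two strongly expressed, associating proteins.

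EGFP might also impair Rep's enzymatic activity, which these controls would not reveal. However, energy transfer requires proximity rather than catalysis, and association of the tagged proteins is the premise. Inactivity would limit claims about viral replication without changing this prediction. False brightening from DAPI photoconversion is also unlikely, since that is driven mainly by ultraviolet or violet light, rather than the acceptor bleaching line, and would appear in control nuclei too.

Test nuclei should therefore brighten more than controls. A rough expectation is 10–20% with partial pairing, approaching 30–40% with complete pairing, while unfused EGFP should show approximately no change after correction. That difference would support close proximity of the two expressed fusions.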